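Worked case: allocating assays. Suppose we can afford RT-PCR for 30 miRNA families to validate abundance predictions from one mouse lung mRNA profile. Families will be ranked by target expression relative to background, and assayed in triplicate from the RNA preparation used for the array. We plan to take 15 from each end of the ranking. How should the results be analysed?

Variation between animals cannot explain a disagreement here, because both measurements use the same RNA. The design does, however, sample only the ends of a presumed gradient. If a response levels off partway along, its ends still differ, and the plateau goes unseen.

Here the plateau probably begins where miRNAs become too scarce to repress. Abundant families at the lowered end could produce a convincing contrast by themselves, and we would wrongly declare the whole ranking valid.

Within one profile, only lowered targets are informative about abundance. Families with raised targets are not detectably scarcer than unshifted ones, and the rise may reflect gene properties, since these sets tend to have long, GC-poor 3′UTRs. The analysis therefore needs a different allocation, such as ten lowered, ten unshifted and ten raised families. Record 3′UTR length and GC content for each set. Compare each shifted group separately with the unshifted group, expecting generally more miRNA in the lowered group and little difference in the raised one.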